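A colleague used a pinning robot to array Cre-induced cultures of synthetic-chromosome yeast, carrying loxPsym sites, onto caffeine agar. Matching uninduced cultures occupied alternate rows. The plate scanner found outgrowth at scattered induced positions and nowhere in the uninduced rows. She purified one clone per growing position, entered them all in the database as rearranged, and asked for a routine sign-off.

Induced cultures contain cells that escaped recombination and its damage, and these can also grow under stress. Empty uninduced rows cannot count them. They may be the majority, though evidence is thin, so relabel the entries as candidates.

Repeat with a reporter whose inversion by Cre switches on LEU2, pinning onto caffeine agar lacking leucine. For both collections, run PCR across loxPsym sites in random clones and sequence a few negatives. Estimate the rearranged share as the PCR-positive fraction plus the negative fraction multiplied by the proportion of sequenced negatives showing changes.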